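**Study guide: what standardizing leaves behind**

"Same electrode grid, higher reading, so faster brain waves" is an unsafe inference. Coarse grids inflate the speed of finely structured waves more than that of simple ones, probably by blending their local directions. In general, identical processing can leave a score sensitive to differences in its inputs.

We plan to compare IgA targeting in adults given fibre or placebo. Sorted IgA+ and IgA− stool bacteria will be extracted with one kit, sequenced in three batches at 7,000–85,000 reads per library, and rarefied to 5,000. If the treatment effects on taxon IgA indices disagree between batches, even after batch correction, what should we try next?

Again, inputs that start out different receive one uniform treatment.

| Role | Brain waves | IgA sequencing |
|---|---|---|
| Score | Speed | Index |
| Apparent equalizer | Shared grid | Rarefaction |
| Lingering influence | Fine structure | Paired depth imbalance |

Imbalance varies within batches, so batch correction could miss it, leaving fibre's effect exaggerated in one and masked in another. The analogy supplies no mechanism or direction, and neither is established.

**Key point:** Equally rarefied fractions can yield an index that depends on their raw depth difference. Calculate log2(IgA+ reads / IgA− reads) from the original counts, test it by PERMANOVA, and fit index ~ treatment + imbalance + batch + age + sex. Then recheck whether each hit's direction agrees across batches.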